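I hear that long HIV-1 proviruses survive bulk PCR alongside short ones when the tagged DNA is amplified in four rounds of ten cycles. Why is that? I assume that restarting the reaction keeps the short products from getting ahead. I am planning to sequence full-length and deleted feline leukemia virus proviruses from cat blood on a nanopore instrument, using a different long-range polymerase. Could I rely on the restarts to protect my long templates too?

The effect is real. Pre-amplified, tagged HIV-1 proviruses put through four ten-cycle rounds with cleanups give enough DNA for nanopore sequencing, and bands from 700 bp to 10 kb remain. The median length of distinct proviruses is similar to that from limiting dilution.

Your explanation is possible but has not been shown. The recipe also uses ten-minute extensions and size-selective bead cleanup, which could account for the long products instead. What the split schedule is known to improve is yield, so do not copy the restarts and drop the rest.

Since you are changing both target and enzyme, make a tagged sample with known long and short feline templates and divide it. Run one half for 40 straight cycles. Run the other in four rounds of ten, with 1.0× bead cleanups and 10 µl of each 30 µl eluate carried into fresh mix. Compare yields and bands before sacrificing any DNA to size fractionation. Choose the simpler schedule if both give enough DNA with long products, the successful one if only one does, and limiting dilution as your next attempt if neither does.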